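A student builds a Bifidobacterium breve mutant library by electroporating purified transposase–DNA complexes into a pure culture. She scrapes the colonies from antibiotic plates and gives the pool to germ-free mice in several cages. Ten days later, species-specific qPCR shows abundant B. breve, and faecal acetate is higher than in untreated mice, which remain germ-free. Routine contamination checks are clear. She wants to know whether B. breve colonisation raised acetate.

1. What would most people try first?

They would compare acetate between groups, allowing for cage, and attribute the difference to B. breve.

2. When would a library's origin undermine that reading?

After conjugation, the E. coli donor can survive selection, colonise the mice and make acetate, undetected by B. breve qPCR. Both inoculum and animals then need testing for it.

3. Does she need those tests?

No. Electroporation involved no live donor, so none could carry over. She should make the usual comparison and attribute the rise to B. breve colonisation.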